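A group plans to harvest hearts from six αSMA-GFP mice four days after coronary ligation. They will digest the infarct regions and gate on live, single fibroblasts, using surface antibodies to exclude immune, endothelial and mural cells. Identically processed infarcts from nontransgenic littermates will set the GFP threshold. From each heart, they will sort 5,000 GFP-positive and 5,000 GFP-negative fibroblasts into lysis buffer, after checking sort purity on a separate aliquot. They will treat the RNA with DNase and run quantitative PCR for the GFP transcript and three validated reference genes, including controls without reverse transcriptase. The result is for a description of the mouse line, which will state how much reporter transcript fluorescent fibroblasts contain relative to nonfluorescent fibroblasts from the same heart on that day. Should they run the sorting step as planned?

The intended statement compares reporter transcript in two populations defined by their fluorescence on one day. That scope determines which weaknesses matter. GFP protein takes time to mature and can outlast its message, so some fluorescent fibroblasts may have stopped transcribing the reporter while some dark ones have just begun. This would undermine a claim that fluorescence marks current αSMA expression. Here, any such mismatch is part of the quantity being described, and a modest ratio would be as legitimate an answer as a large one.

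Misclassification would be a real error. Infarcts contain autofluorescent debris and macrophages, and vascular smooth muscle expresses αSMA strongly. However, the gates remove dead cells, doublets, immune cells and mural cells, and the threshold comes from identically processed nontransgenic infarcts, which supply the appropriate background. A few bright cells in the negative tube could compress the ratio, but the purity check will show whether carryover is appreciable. Would activated fibroblasts that have not yet become fluorescent also count as misclassified? They could be numerous this early, and the stated facts do not give their frequency. However, the description calls that fraction nonfluorescent and makes no claim about its αSMA content. A dark cell belongs in that tube whether or not it is activated.

The remaining issues concern the RNA measurement. Both fractions come from one digest of one heart, so they share their handling, and collection into lysis buffer stops further change. Transgene DNA could inflate a weak signal in the dark cells, but DNase and the controls without reverse transcriptase address that. Five thousand cells should supply enough RNA for four targets, three validated reference genes support the normalization, and six paired comparisons will show the variation among animals. If the negative fraction falls below reliable detection, the ratio can be given as a lower bound.

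Fluorescence defines the groups in the intended statement, and it is exactly what the sorter separates. The group should run the sorting step as planned.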